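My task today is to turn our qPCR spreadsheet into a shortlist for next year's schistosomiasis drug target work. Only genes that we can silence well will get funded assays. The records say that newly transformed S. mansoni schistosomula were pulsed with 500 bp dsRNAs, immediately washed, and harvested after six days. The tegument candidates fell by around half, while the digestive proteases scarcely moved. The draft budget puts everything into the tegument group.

I can't rank genes on this, because washing after a pulse produces just this pattern. Silencing in fresh schistosomula mostly needs sustained contact with dsRNA, probably for swallowing. Given that contact, both groups should lose upwards of 75%, so we could be discarding good targets.

Before allocating money, I'll request a six-day, pulse-free soak for each candidate, using 30 µg dsRNA and about 400 worms in 1 ml Basch 169 with 5% serum. Reports elsewhere conflict, so I'll check against washed, pulsed worms, include unrelated-dsRNA controls, and rank using whichever delivery works better.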